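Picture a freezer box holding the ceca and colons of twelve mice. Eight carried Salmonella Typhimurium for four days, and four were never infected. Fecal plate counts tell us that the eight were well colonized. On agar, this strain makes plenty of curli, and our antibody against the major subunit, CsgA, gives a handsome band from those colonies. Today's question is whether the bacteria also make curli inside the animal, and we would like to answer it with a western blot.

You will need three full rounds of formic acid and drying, and you must blot the wells. Curli is an amyloid, so it has to be taken apart before it can enter a gel. One acid treatment usually does that for colonies. In tissue, it can leave virtually everything stuck where you loaded it, and you would call a positive mouse negative. Debris may protect the fibers, although that is unproven.

Start by grinding each organ under liquid nitrogen. Don't skip the cecum, which often gives the better signal. Boil 50 mg of powder for ten minutes in 500 µL of SDS sample buffer, spin for five minutes at 25,000 × g, and give the pellet two 500 µL water washes.

Now comes the part that matters most. In the fume hood, disperse that pellet in 500 µL of 90% formic acid. Freeze the entire suspension for an hour at −80°C, and lyophilize for 24 hours on a machine that tolerates acid. Do all of that a second time, then a third, always with fresh acid.

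Take up the residue in 50 µL of 1× SDS sample buffer, spin for two minutes at 25,000 × g, and load 20 µL of supernatant straight away, unboiled. Use a 5% stack over a 12% resolving gel, and transfer both, wells included.

Beside acid-treated purified curli, look for CsgA monomer at 15–17 kDa and dimer at roughly double that. Your uninfected tissues, handled identically, reveal nonspecific staining, and tissue carrying a curli-deficient mutant is better still. If only the well lights up, treat further before scoring. If nothing does, consult the plate counts, because sparse bacteria can escape detection.

The evidence here is limited and qualitative, and three rounds may not release everything. You can check by giving equal aliquots zero, one and three rounds and watching for signal to leave the well.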